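In mouse somatosensory cortex slices, one-photon glutamate uncaging recruits fast inhibition from parvalbumin (PV) interneurons, which reduces the excitatory input measured in layer 5 pyramidal cells. Expect standard maps to miss about a third of the layer 2/3 and layer 4 input detected with PV cells silenced. The likely explanation, which isn't established, is that PV cells stop nearby excitatory cells from firing. They may also obscure excitatory currents (EPSCs) in an imperfectly clamped cell. Silencing helps either way.

1. Inject a Cre-dependent halorhodopsin (eNpHR3.0) virus into PV-Cre mice 2–4 weeks beforehand. Confirm that expression covers your grid. Even near the injection, expect only about half of PV cells to express it, so some inhibition remains.
2. Deliver full-field 593 nm light from 7 ms before until 60 ms after each flash, bright enough to abolish uncaging-evoked spikes in labeled PV cells. Don't substitute bath GABA-A blockers, which risk epileptiform activity.
3. Map each cell with and without yellow light. Workable settings, not shown to beat others, are 50 µM D-AP5, holding near chloride reversal (about −60 mV, depending on your solutions), and summing EPSCs that begin 3–25 ms after the flash, minus expected spontaneous activity.
4. Confirm that the EPSC rate returns to baseline within about 10 ms, as expected for mostly monosynaptic input.
5. Report both maps, layer by layer. Whether the silenced map better matches true connectivity isn't established, since extra spikes per cell or a wider excitation area could also raise the signal.

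The effect holds in young adult mice, at room temperature with NMDA receptors blocked. It varies by layer and is clearest for upper-layer inputs. It isn't established for other areas, target cells, ages, disease models or warmer slices.

In another system, or before dropping silencing, first confirm that yellow light at least halves fast inhibitory currents and leaves opsin-negative slices unaffected. Then, interleaving light and dark trials, compare EPSC maps and cell-attached spike counts from several presynaptic excitatory cells, flashing on and around their somata at mapping power. If spikes rise, inhibition suppresses presynaptic firing, though a clamp problem may coexist. If only EPSCs rise, suspect the clamp and improve it. Keep silencing in both cases. If neither rises beyond repeat-trial scatter, keep standard maps.

Leave PV cells active when you want total inhibitory input or the net response to uncaging with inhibition intact. Paired recordings with a verified presynaptic spike also need no silencing. When you want excitatory input strength from uncaging in these pathways, map with and without PV silencing.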